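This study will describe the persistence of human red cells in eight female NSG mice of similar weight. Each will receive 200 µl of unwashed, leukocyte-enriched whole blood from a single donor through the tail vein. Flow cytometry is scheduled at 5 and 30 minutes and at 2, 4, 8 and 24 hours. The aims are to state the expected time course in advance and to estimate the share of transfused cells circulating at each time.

**Prediction.** Relative to 5 minutes, frequencies should rise above 100% over 2–4 hours and be low by 24 hours. We predict no initial dip, because early sequestration puts that first sample in the trough. We specify no peak height, as rebound varies and supporting evidence is sparse.

**Sampling.** A pilot with frequent bleeds from 1 minute will locate the trough. The main study will add a fixed 2-minute baseline. Equal doses of about one billion cells will include 20 µl of washed mouse red cells with confirmed fluorescence, and the mixture will be analyzed before injection.

**Primary outcome.** Recovery will equal the human-to-tracer ratio in each bleed divided by that in the injected mixture. Treating the 5-minute value as the full dose would inflate survival, doubling it if half the cells had already left. Raw and normalized frequencies will accompany recovery.

**Interpretation.** Normalized values above 100% will be retained and, if the tracer is stable, attributed provisionally to returning cells. Any fitted half-life will be checked against the observed 50% crossing.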